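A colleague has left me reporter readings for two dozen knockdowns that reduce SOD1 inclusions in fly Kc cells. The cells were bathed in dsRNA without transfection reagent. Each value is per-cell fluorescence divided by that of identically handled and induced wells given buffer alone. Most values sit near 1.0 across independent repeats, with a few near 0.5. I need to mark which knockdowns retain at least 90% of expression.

These numbers come from dividing one well's brightness by another's, so their meaning depends on what went into the reference well. Had it received a foreign-gene dsRNA, unintended silencing could have lowered the denominator, and I would check it against untreated cells and another control.

These reference wells received only buffer, so they contain no sequence that could silence anything. A value near 1.0 therefore does indicate preserved expression. I will apply the 0.90 cutoff directly, flag borderline values whose uncertainty spans it, and set aside the knockdowns that halve the signal.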